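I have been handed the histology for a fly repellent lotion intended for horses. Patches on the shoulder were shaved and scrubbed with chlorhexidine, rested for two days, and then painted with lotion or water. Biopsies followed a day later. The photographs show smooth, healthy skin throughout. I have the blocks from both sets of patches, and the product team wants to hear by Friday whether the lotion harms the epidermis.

I cannot assume the water patches are intact. Three days after shaving and scrubbing, horse skin may still be microscopically ulcerated and inflamed, whatever the photographs show. That could conceal lotion damage.

I will score the epidermis blind, compare patches within each horse, and attribute only excess ulceration to the lotion. If both are similarly ulcerated, Friday's answer is that safety remains undetermined.

Evidence on healing time is thin. For a repeat, I would pilot gentle clipping, with shaving delayed until biopsy, and sample untouched and prepared but untreated skin too.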